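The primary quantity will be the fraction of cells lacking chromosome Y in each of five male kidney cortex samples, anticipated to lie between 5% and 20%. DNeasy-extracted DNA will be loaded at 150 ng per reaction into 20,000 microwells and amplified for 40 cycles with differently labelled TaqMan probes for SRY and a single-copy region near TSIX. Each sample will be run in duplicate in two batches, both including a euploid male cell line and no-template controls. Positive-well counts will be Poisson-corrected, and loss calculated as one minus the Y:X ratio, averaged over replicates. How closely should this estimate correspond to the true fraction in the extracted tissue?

Each male cell contributes one X target and, unless it has lost Y, one SRY target. A Y:X ratio of 0.90 will therefore be read as loss of Y in 10% of cells.

Because this is a small difference between two large counts, sampling noise or unequal probe performance could in principle distort it. At roughly 6.5 pg per cell, 150 ng supplies about 23,000 copies of X, or a little over one per microwell. About a third of wells will remain negative, which is well suited to Poisson correction. The counting error is then roughly 0.9% for each target and 1.3% for their ratio. Averaging four reactions gives a standard error of about 0.6 percentage points, so even 5% loss lies around eight standard errors from zero. Pipetting and well-volume errors largely cancel because both targets are measured in the same reaction.

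Unequal amplification efficiency would matter in real-time PCR, where it compounds with each cycle. Here each well is simply scored positive or negative after 40 cycles, and a somewhat dimmer or slower assay still counts the same wells. To mimic even the smallest anticipated loss, the SRY assay would have to miss one template in twenty altogether relative to the X assay. That is unlikely with separated endpoint clusters, and it would show as a ratio near 0.95 in the euploid line included in both batches. The no-template controls cover contamination and spurious positives.

The straightforward reading holds. Each estimate should fall within roughly one to two percentage points of the true fraction in the extracted tissue. We will report one minus the mean Y:X ratio with its confidence interval, and expect to distinguish 5% loss from none and to resolve samples at 5%, 10% and 20%.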